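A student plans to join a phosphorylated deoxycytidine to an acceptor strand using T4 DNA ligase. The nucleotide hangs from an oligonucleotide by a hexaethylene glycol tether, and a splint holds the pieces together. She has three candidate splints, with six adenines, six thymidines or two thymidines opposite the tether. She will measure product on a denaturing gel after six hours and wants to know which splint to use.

Product bands arise when the tethered nucleotide reaches its partner on the splint and is sealed to the acceptor. For that to happen, the intervening unpaired bases must fit within the tether's reach or loop out.

**1. Which spacer fits?**

Two thymidines fit best. The tether's typical span is 0.79 × 24.5 Å, or about 19 Å. For n stacked bases, set m = n + 1 and use d = √[(3.3m)² + (20 sin(17.3° × m))²]. Two bases span 18.6 Å, and six span about 29 Å.

**2. Shouldn't helix-like adenine stacking help the longer spacer?**

No, stacking probably holds the junction out of reach. Thymidines can loop out, so expect six of them to give tens of times more product than six adenines. This mechanism is inferred without direct structural evidence.

**3. How should she check her choice?**

She should run a time course at 20°C with 3.3 µM substrate, 4 µM ligase, 1.25 equivalents each of splint and acceptor, and at most 33 µM ATP. Mostly unreacted substrate implicates the spacer.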